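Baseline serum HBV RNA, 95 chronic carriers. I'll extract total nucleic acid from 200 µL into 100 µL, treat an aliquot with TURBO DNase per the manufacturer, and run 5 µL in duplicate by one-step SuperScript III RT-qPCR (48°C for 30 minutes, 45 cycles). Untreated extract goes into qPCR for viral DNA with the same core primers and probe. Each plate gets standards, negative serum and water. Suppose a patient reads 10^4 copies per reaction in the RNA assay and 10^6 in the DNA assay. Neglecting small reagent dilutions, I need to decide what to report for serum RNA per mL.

I'll start with the volumes. Extracting 200 µL into 100 µL concentrates the sample twofold, so each 5 µL reaction represents 10 µL of serum. Multiplying by 100 gives 10^6 RNA copies and 10^8 DNA copies per mL.

My concern is that the core primers will also amplify any DNA surviving the DNase. About 1% would have to survive to explain the whole RNA signal, whereas 0.1% would contribute a tenth of it, or about 0.05 log. Is 1% likely? Extraction has removed the protective capsids, serum supplies very little DNA relative to the enzyme's capacity, and cutting within the amplicon prevents amplification. I would roughly expect a thousandfold reduction or better, so survival at 1% would mean a poorly performing digest. RNA one to two logs below DNA is also ordinary in untreated carriers, so the ratio itself doesn't suggest failure.

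Negative serum and water don't measure digestion efficiency. Running some treated extract through the existing DNA qPCR would document it, and I would expect around 10^3 copies or fewer, too little to alter the result materially.

I would report about 1 × 10^6 HBV RNA copies per mL of serum, or 6.0 log10 copies/mL, uncorrected for extraction recovery.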